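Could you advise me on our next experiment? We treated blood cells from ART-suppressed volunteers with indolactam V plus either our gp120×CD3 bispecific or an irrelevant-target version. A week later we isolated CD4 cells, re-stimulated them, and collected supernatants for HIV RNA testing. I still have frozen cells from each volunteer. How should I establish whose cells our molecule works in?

Repeat both arms alongside vehicle and indolactam-only replicates for each volunteer, and re-stimulate all four. This PKC agonist may itself suppress the later readout in some people, so even your matched comparison could miss killing. Data on this are sparse, so check directly by calculating agonist-only/vehicle. Mark anyone whose decrease exceeds replicate noise, choosing the cutoff before inspecting the active arm. Then calculate 100 × (1 − active/control). In marked volunteers, no reduction leaves killing ability unresolved. Keep them in the report, showing combined results and both groups.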